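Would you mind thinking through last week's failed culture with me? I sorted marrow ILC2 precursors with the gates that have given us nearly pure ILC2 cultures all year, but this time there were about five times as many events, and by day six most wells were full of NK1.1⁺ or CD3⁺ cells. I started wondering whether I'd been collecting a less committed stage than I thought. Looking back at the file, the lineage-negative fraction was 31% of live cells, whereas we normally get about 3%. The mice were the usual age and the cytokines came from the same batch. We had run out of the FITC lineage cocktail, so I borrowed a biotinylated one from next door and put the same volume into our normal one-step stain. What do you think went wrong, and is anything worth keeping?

Almost certainly, the lineage antibodies had no fluorescent label. A biotinylated cocktail needs a streptavidin step, so in your one-step stain the lineage-positive cells stayed dark. That explains the jump from 3% to 31%, and T and NK cells sharing your other markers then entered the sort and expanded. There's no reason to suspect a less committed precursor.

Next time, stain with the cocktail for 20 to 30 minutes on ice, wash twice, then add streptavidin-FITC at around 1:200 for 15 to 20 minutes. Check that the cocktail matches yours, since many omit NK1.1, and titrate it. Spare marrow stained with and without streptavidin will confirm the cause in about an hour, and you should be back near 3% before booking a sort. Otherwise, wait for your usual FITC cocktail.

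I'd exclude these cultures and that file's precursor frequencies from your results. Real ILC2s are probably still in any surviving wells, so you could re-sort CD3⁻ NK1.1⁻ cells expressing ST2 or high ICOS for antibody titrations, but they've grown alongside likely IFN-γ producers and won't be comparable with your other cultures. Your gates and cytokines can stay as they are.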